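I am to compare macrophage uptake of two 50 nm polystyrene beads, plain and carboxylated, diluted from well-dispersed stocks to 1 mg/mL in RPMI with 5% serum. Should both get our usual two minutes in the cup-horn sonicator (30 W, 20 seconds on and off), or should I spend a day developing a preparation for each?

Two surfaces sharing one treatment makes me pause. A common setting skews a comparison when it suits one candidate and handicaps another. That happens with aminated polystyrene, which this very sonication aggregates in this medium, although vortexing leaves it mostly single at first. The clusters can then change uptake and pass for an effect of surface chemistry.

But that needs a bead that the setting treats badly, and my list has none. Plain and carboxylated beads both come out well dispersed at this size, concentration and power in this medium, so separate preparations would have no handicap to remove. I'll give both the usual two minutes, do our routine sizing and dose the cells.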